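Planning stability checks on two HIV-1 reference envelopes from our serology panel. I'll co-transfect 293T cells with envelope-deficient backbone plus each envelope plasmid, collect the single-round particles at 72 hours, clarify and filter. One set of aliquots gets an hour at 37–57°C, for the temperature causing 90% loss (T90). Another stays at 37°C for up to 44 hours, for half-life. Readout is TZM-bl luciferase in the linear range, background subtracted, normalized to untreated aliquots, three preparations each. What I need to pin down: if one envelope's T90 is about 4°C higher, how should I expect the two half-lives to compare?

I should expect the envelope with the higher T90 to have the longer half-life at 37°C. The direction is a reasonable prediction, but the 4°C gap doesn't give me a fixed ratio.

Both assays follow the loss of functional spikes. An envelope that better resists irreversible changes, such as gp120 shedding or subunit dissociation, during an hour of heating will generally resist them longer at body temperature too. Converting degrees into hours would require knowing how steeply each inactivation rate depends on temperature. Slow decay of other particle components, shared through the backbone, may also narrow the gap.

Could excess uncleaved gp160 from the separate envelope plasmid distort this? It would matter for a blot or binding assay that counts all envelope protein. But uncleaved gp160 can't drive entry, so it produces no luciferase signal of its own, and normalizing to untreated aliquots removes differences in starting infectivity. To upset the comparison, it would have to change the decay of the working spikes differently at 37°C and at higher temperatures. I have no reason to expect that, especially with both measurements made on the same preparations.

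I'll fit log infectivity against time for each preparation, calculate half-life as ln 2 divided by the decay constant, and compare the two sets of three values. The higher-T90 envelope should give the shallower slope.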